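To find out whether young brain organoids activate thyroid hormone, you can supply a labelled precursor and look for the product in their medium. You may find none, although broken-up tissue makes it readily. Possibly the cells keep the product, or destroy it. Notice that you asked whether something was made, and your method also demanded that it survive and get out. Any such added demand can hide a real activity. Now try a different problem.

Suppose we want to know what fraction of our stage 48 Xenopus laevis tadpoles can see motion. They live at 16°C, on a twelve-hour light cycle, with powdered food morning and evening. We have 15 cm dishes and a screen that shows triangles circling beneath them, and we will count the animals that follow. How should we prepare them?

What must an animal do here, besides see? It must swim. When a score needs two things, lacking either gives the same blank. Vision is our enzyme, and swimming is the release into the medium that lets us detect it. Experience, though no controlled comparison, says that satiated tadpoles often keep still, so ours would probably seem to see worse than they do. If nine in ten swimmers followed, but only half the animals swam, you would record 45%, which looks like blindness.

With organoids, you bypass the added demand by breaking up the tissue. We need the swimming, so we encourage it. Finish the last meal 24 hours before testing, and move every group into clean medium, because tadpoles filter whatever is suspended. Skip the morning feed and test without food, having confirmed in a pilot that most animals swim and stay healthy. Feed them as soon as you finish.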